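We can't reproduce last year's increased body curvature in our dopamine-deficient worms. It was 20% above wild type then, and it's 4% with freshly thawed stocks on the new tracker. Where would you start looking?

I'd start with the tracker, because curvature depends heavily on how the software fits and smooths the midline. Run last year's raw videos through the new pipeline. If the 20% shrinks to about 4%, the analysis is responsible. If it survives, look at the imaging, assay conditions and worms. Without old videos, film the same plates on both rigs, or hand-trace some new frames blind to genotype.

These are the causes I'd work through, likeliest first:

1. The measurement has changed. Bend angle, amplitude, mean curvature and peak curvature aren't interchangeable, so match the definition, body region and length normalisation. Inspect the skeleton overlays and the fraction of rejected frames for each genotype too. Trackers often discard tightly bent postures, which could remove your phenotype, and low resolution or heavy smoothing flattens what remains.

2. The assay conditions differ. Dopamine mediates the response to food, so lawn thickness, feeding state and time since transfer all matter. Match those to last year's protocol, along with age, temperature and agar dryness. Compare absolute values to see whether the mutant or the wild type has moved.

3. The worms haven't recovered from thawing. Grow both strains side by side for at least three generations without starvation or contamination before retesting.

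4. The stocks differ genetically. Genotype the thawed mutant and check whether it was frozen before or after outcrossing. Last year's animals may have carried a background mutation, or your wild type may have drifted, so compare with the old working stocks if any survive.

Basal slowing makes a useful independent check, since well-fed wild type should slow on entering a lawn and dopamine-deficient animals such as cat-2 mutants should slow much less. If that defect is intact but curvature stays at 4% with matched methods over three days, test a second allele or a rescue before building on the original 20%.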